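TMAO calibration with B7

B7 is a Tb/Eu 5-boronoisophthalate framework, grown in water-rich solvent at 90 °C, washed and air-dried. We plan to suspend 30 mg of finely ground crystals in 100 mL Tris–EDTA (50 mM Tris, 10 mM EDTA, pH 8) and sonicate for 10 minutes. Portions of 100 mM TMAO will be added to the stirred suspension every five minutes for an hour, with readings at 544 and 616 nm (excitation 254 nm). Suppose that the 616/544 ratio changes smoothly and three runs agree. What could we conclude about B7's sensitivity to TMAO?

A smooth, reproducible change in the ratio looks like a calibration curve, with its slope giving the sensitivity to TMAO. However, concentration rises in step with time, so anything that steadily alters the particles would produce the same appearance.

Could the particles change within an hour? Water alone is little cause for concern for a framework grown in hot, water-rich solvent, but this buffer contains EDTA. Thirty milligrams of B7 in 100 mL supplies roughly 0.5–1 mM lanthanide, so 10 mM EDTA is at least a tenfold excess. At pH 8 it binds terbium and europium far more tightly than the linker's carboxylates do, and grinding and sonication expose plenty of surface. The framework is likely to be dissolving before the first addition and to continue until little remains. This separates the metals from their light-absorbing linkers and disrupts Tb-to-Eu energy transfer, changing the ratio without any TMAO. Three runs on the same schedule would reproduce that drift.

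We therefore could not infer B7's sensitivity from this curve, or even that it responds to TMAO. The titration should be repeated without EDTA, in water or a weakly coordinating buffer such as dilute HEPES, beside a suspension receiving TMAO-free additions on the same schedule. A steady ratio in that blank, together with an unchanged powder diffraction pattern from the recovered solid, would let us attribute the new slope to TMAO acting on intact B7.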